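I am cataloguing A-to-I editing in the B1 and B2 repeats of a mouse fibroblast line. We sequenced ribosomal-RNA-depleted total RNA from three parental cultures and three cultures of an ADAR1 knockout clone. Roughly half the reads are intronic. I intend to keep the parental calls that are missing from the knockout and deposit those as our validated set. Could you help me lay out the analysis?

Your mismatches arise when neighboring repeats pair into double-stranded RNA and are deaminated. ADAR1 does this, but so does nuclear ADAR2, especially in introns. Your knockout may therefore keep nearly half its cluster editing, and subtraction would discard real sites. Laboratories report differing residuals, so measure yours.

Delete ADAR2 in the knockout clone and sequence it alongside the others. In pooled parental reads, merge regions of the same mismatch type within 100 nucleotides and require five sites. Recount each adequately covered cluster in every genotype as E = G/(A+G) over reference adenosines.

Deposit clusters with 1 − E(double)/E(parental) ≥ 0.85, however much signal the single knockout retains. Those essentially unchanged in the double knockout are false, and the rest are ambiguous. Use the single knockout only to annotate ADAR1 dependence.

Finally, call clusters afresh in each knockout, with C-to-T and G-to-A as noise controls. An excess of editing-type clusters shows how much real editing survives ADAR1 loss, and it should disappear when both enzymes are gone.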